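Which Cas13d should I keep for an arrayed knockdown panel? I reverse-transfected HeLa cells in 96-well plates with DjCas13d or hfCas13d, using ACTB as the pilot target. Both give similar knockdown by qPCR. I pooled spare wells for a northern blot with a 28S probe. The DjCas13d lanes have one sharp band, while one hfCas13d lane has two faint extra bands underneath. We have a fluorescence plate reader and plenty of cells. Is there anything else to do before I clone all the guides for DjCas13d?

Yes, measure a bystander reporter on that plate reader first. A northern blot shares the weakness of any rRNA assay: those fragments may reflect a substrate preference of CasRx and its derivative hfCas13d. DjCas13d can spare rRNA while disturbing hundreds of genes, so your blot could have the order backwards. It cannot justify dropping either enzyme.

Put both in one backbone carrying untargeted mCherry. Give each four wells with the ACTB guide and four with a non-targeting guide, matching spacers but keeping each ortholog's own direct repeat. At 48 hours, read fluorescence at fixed gain, subtract untransfected background, and recheck knockdown.

For each enzyme, retention is its targeting signal divided by its own non-targeting signal. At comparable knockdown, keep whichever is nearer one, judging the gap by the enzyme-by-guide interaction in a two-way ANOVA. Blot a shared tag in control wells, and repeat with less of the losing enzyme unless it was already the less abundant. Settle ties by RNA-seq.

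I would expect hfCas13d to win, but the evidence covers few cell types, so let your plate decide.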